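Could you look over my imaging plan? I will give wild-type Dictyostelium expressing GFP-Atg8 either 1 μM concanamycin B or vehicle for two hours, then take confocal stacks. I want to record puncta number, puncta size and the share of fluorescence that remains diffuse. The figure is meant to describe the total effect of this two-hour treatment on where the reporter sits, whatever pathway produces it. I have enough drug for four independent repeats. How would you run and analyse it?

Keep your two-hour treatment. On each of four days, split one culture into drug and vehicle dishes, staggering the additions so that each is imaged at two hours. Hold the microscope settings and segmentation rules constant. Average each of your three measurements per dish, subtract that day's vehicle value, and summarise the four paired differences with confidence intervals.

My advice would differ if you wanted to read the extra puncta as autophagic flux. In these amoebae, your dose and time also cause a mild change in puncta number in the atg1 knockout, which is unable to make autophagosomes. For a flux assay, I would pilot times in that knockout and wild type with the same reporter, beginning at 1.5 hours.

You are asking about everything two hours of the drug does to the reporter's distribution, so any autophagy-independent change is a legitimate part of your answer. Shortening the exposure or subtracting a knockout response would answer a different question. Run the wild-type comparison and present it as the overall effect of concanamycin B on GFP-Atg8 distribution.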